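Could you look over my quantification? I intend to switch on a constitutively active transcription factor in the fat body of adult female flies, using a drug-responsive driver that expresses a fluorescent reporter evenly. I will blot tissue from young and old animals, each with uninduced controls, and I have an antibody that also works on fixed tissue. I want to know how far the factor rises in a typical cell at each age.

Reserve several flies from every group for immunostaining. With activated AOP in this tissue, only around a quarter of nuclei stain strongly despite uniform reporter expression, so check your factor for similar behaviour. A blot gives the mean, which a bright minority can pull well above the typical cell.

Measure the factor in every DAPI-positive nucleus and calculate the fraction exceeding age-matched controls. Where cells rise together, use the blot ratio for the typical cell. Where they split, present that fraction and the intensity distribution, and label the ratio a tissue mean.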